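When you record the median nerve N20m with about a dozen clustered single-axis optically pumped magnetometers (OPMs) in a small passive cylindrical shield, first-order homogeneous field correction (HFC) roughly halves the sensor response. Yet it generally raises signal-to-noise ratio (SNR) at both sensors and sources, even after reference regression. Rejecting HFC just because the response shrinks is therefore a mistake.

With minimum-norm estimation, source amplitudes fall only slightly. As a rough guide, expect skipping HFC to cost about two-thirds of the best source-level SNR, but don't count on as large a difference at the sensors. Skipping it also moves the site of best SNR backwards, away from the expected central areas. That site depends on noise as well as signal, so it doesn't measure localisation accuracy. It varies between people even with HFC, so judge it across the group.

HFC subtracts whatever looks like a uniform field across the array, whether interference or brain signal. SNR rises when the noise shrinks proportionally more than the signal. One possible explanation for the large signal loss is that brain fields look more uniform across a small cluster than across the whole head.

Include HFC provisionally, and test it:

1. Notch out mains frequencies, band-pass filter (3–150 Hz works), remove bad channels and regress out three orthogonal reference sensors.
2. Apply first-order HFC, then epoch. First order removes three spatial dimensions. Second order removes eight, which is reason for caution with so few sensors, though its effect here isn't established.
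3. Repeat without HFC, keeping the same channels, trials and inverse method.
4. For each participant, compare the two versions on the highest SNR across sensors and across source regions, and on where it occurs. Use SNR = |peak mean − baseline mean| / baseline standard deviation. For the N20m, averaging 300 trials, with a 3 ms peak window and a baseline from −0.2 to −0.1 s, works.

Don't count on the same benefit for every signal. HFC shrinks mu/beta modulation at the sensors and leaves it apparently unchanged at the source. An SNR gain isn't established for other responses, for other small sensor layouts, or for such clusters in shielded rooms or actively nulled shields, so run the comparison in those cases too.

Keep HFC if SNR generally rises and peaks at anatomically plausible sites, even when amplitude halves. If results are mixed, report both versions. Otherwise, omit it.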